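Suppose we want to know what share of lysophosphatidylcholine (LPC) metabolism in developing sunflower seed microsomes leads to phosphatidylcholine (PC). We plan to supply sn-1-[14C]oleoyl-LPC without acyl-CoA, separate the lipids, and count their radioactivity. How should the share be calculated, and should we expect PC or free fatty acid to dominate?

Most people would add excess LPC and calculate P/(P + F), where P and F are the counts in PC and free fatty acid.

But each count accumulates from a reaction whose rate depends on LPC concentration. With A nmol added to a native pool of E nmol, the reactions see A + E. Concentration cancels from the ratio only if both respond proportionally. In safflower microsomes, PC dominates when A is near E, while limited evidence indicates that fatty acid can dominate at large excess. Sunflower may or may not follow, so measure E and start with A ≈ E.

Next, P omits label that has moved onward. Diacylglycerol counts, D, probably come from new PC, so also report (P + D)/(P + D + F). Confirm substantial sn-2 labelling with phospholipase A2 before attributing either share to transacylation.

Compare A = E, A = 10E and your usual dose at fixed protein, subtracting a heated-membrane blank and stopping while LPC remains. Keep the usual dose if the share is constant. Otherwise use A ≈ E and report the dependence.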